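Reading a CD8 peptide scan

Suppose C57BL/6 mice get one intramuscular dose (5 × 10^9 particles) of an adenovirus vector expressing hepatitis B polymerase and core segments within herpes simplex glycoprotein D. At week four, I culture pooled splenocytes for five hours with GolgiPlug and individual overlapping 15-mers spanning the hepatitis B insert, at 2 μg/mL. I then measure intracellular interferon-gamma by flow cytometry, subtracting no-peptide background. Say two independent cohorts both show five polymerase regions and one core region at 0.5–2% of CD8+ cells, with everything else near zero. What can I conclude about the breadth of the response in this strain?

Let's picture the scan as six peaks on a flat baseline and ask whether any could be false. Could the peptides trigger interferon-gamma nonspecifically? They would have to activate at least one in 200 CD8 cells within five hours, at only 2 μg/mL. A general effect of solvent or peptide would lift many wells, yet the other peptides sit near zero and serve as good negative controls. A contaminant in one peptide is possible, but it is a poor explanation for six separate regions.

Could we be seeing T cells raised against adenovirus or glycoprotein D? Those cells are probably present, but our peptides cover only the hepatitis B insert, so they would need to cross-react strongly with unrelated sequences. That is uncommon, and any spontaneous cytokine production is removed by the no-peptide subtraction. Priming by the insert is much the likelier explanation.

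Next we ask what the scan can count. Adjacent overlapping peptides can share one epitope, so counting regions is sensible. A region could also hold two epitopes, and 15-mers stimulate less efficiently than optimal 8- to 10-mers, so weak responses may be missed. Both effects make our count conservative without undermining the peaks we see.

We can conclude that this vaccine reproducibly elicits a multispecific CD8 response in C57BL/6 mice, recognising at least six regions, five in polymerase and one in core. The detectable breadth at week four is therefore weighted towards polymerase, which may partly reflect how much of each protein the insert contains. Because we pooled spleens, this describes the group and does not show that every mouse recognises all six. It also applies to H-2b presentation, so other strains or humans may select different regions. Truncated peptides would define the minimal epitopes, but we don't need them to report this breadth.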